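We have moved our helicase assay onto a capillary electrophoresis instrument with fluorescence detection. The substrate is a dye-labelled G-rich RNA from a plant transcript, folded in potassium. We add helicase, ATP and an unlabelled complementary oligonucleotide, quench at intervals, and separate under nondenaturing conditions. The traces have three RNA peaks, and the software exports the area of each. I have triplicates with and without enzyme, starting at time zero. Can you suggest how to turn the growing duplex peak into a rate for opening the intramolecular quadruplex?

Measure unfolding from the shrinkage of the intramolecular quadruplex's own peak, expressed as a share of all the RNA in the trace. Your third peak may be an intermolecular quadruplex, which gives exactly the same duplex when opened. In a capillary, just as on a gel, it could supply all the product while the intramolecular fold remains intact. Subtracting the enzyme-free trace would not correct that.

1. Identify the peaks with standards, since the order seen on gels may not carry over. Inject folded RNA alone, preformed duplex and RNA annealed in lithium. An intermolecular quadruplex should appear without protein and diminish in lithium.
2. Divide each area by its migration time if your detector reads on the capillary, because slower species linger in the window. Call the corrected intramolecular, duplex and intermolecular areas M, D and H.
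3. For every injection, calculate T = M + D + H, adding any other RNA peaks. Then obtain m = M/T, d = D/T and h = H/T.
4. Plot all three against reaction time, with and without enzyme.
5. Calculate intramolecular unfolding as 1 − m(t)/m(0), and do the same for h.
6. Test across replicates whether m drops, and whether it drops further than with the oligonucleotide alone. See how much of the gain in d each folded form supplies.
7. Fit each falling fraction to c + A·exp(−kt). Report the apparent rate k with that species' starting share, and compare it with the rate of duplex growth.

If m holds steady, report no detectable intramolecular unfolding and check the enzyme on a less stable, two-tetrad quadruplex. Evidence for such selectivity is narrow, so your helicase may well open both forms. Remember also that opening which reverses before capture is invisible, and that peak losses show only net change if the forms interconvert.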